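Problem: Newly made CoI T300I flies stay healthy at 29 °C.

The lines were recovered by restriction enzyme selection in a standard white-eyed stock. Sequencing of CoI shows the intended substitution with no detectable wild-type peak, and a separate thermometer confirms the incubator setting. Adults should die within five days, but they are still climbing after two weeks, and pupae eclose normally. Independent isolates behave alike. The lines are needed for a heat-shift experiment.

Likely cause: The mothers supplied a protective variant in another mitochondrial gene. T300I is temperature-lethal with leucine at CoIII residue 109, but is rescued by the proline that most laboratory stocks carry. Isolates from one donor share its mtDNA, so picking more will not help. Neither will backcrossing to males, which do not transmit mtDNA.

Check: Sequence CoIII in the mutants and their donor. If it encodes proline, control-like lifespan, climbing and ATP are expected.

Remedy:

1. Compare the full mtDNA coding regions of your own cultures, including germline drivers, with the original mutant or its parent stock.
2. Select the closest match with homoplasmic leucine 109.
3. Repeat the selection using females of that lineage, with transgenes entering through males.
4. Verify homoplasmy at both positions, and backcross mutants and donor controls to a common nuclear background.
5. Test a few vials at 29 °C, keeping the proline line as a suppressed comparison.

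If the healthy mutants already have leucine, use reciprocal crosses and backcrossing to see whether rescue is maternal or nuclear.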